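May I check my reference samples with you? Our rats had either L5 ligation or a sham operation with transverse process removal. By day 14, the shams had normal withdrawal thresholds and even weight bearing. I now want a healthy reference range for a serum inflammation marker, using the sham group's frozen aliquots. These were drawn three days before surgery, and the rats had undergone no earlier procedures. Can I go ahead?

Assay the aliquots and calculate the range as usual, because blood drawn before surgery cannot carry its effects. Caution would apply to day-14 samples, since shams with bone removed can remain hyperalgesic on the operated side despite normal thresholds and stance. For those, you would grade reactions to forces well above threshold and compare the change in response-curve area with that in naive rats. Labs report this inconsistently, so check it locally if you ever use postoperative samples as a baseline. Your present samples need no evidence of recovery.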